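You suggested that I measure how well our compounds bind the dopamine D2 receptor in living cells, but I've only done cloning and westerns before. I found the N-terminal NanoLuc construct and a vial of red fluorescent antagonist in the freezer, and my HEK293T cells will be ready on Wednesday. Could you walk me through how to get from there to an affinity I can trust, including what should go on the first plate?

Use NanoBRET, first measuring the fluorescent antagonist's Kd, then competing it with your compounds. Bound tracer accepts energy from NanoLuc and glows red, so no washing is needed.

Before Wednesday, get furimazine substrate, haloperidol and white 96-well plates, and check that your reader has roughly 460 nm and 610 nm long-pass filters. On Wednesday, transfect a six-well well with 100 ng construct plus 2 µg empty vector. On Thursday, seed 30,000 cells per well on poly-D-lysine, pooling two or three transfections for a full plate.

On Friday, switch to HBSS with HEPES and 0.1% BSA. Run eight threefold tracer dilutions from about 500 nM in triplicate, with and without 10 µM haloperidol, plus wells without tracer. Keep DMSO equal throughout. Incubate for an hour at 37 °C, add substrate as directed, and read five minutes later. Divide red by blue, subtract the haloperidol values, and fit a one-site curve, which should plateau.

Next, hold tracer near its Kd and titrate compounds from 10 pM to 10 µM, including tracer-only wells. Calculate Ki = IC50/(1 + [tracer]/Kd).

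Trust the result when three independent days agree, doubling the incubation changes little, and haloperidol comes out around low nanomolar. If the signal window is small, try less receptor DNA, since receptor stuck inside cells can add blue light without binding tracer. If low concentrations of a compound reproducibly give more signal than tracer alone, it may be bringing extra receptor to the surface. Try incubating on ice for two hours or more to stop trafficking, and remeasure the Kd there.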